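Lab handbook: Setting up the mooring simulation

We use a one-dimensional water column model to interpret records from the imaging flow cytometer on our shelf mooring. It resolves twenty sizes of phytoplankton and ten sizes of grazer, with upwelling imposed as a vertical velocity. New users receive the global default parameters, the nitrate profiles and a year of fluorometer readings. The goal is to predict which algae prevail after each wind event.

A quick fluorometer fit can leave diatoms rarest, probably because identical low-food grazing refuges overprotect tiny cells.

1. Set each grazer's threshold to T = 0.012·V^0.27 mmol C/m³ (V is its volume in µm³), so small grazers keep cropping while diatoms accumulate.
2. Drive ingestion with max(F − T, 0), where F is summed, preference-weighted prey carbon, so feeding stops below T.
3. Compare group biomass with the cytometer record and a uniform-threshold run, because chlorophyll cannot verify composition and the scaling remains experimentally unconfirmed.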